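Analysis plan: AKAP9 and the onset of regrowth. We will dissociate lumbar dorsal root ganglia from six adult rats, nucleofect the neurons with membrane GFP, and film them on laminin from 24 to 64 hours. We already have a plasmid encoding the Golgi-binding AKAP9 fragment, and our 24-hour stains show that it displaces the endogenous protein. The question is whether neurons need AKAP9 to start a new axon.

Use BFP-marked CRISPR knockout of AKAP9 for the movies, and keep the fragment for readouts at about 24–36 hours. The fragment reduces viability too much for long recordings. Dying neurons would mimic blocked initiation, and survivors might be weak expressers. Our early stains cannot show later health.

We will nucleofect about one million fresh cells per reaction with GFP and the Cas9 construct, using 0.5–1 µg of each, and replace the medium after two hours. Independent guides will be compared with a non-targeting guide. Although knockout requires protein turnover, delivery before plating acts soon enough to block initiation through 64 hours. Direct evidence of depletion is thin, so we will stain parallel dishes for AKAP9 and GM130 at 48 hours.

Frames taken every 15 minutes will be scored blind for the first sustained axon. For each rat, we will divide initiating neurons by viable, initially axonless neurons. Deaths and pre-existing axons will be reported separately, and survival must match controls. Any claim about the Golgi pool specifically will need support from short fragment experiments.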